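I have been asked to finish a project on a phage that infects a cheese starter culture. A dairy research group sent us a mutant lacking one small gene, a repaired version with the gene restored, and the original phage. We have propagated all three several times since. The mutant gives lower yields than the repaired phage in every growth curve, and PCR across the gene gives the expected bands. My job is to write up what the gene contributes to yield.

My conclusion needs these phages to be alike everywhere else, and I have only the labels to tell me so. Each plaque pick fixes whatever variants its founder carried, propagation adds more, and tubes get swapped. Even an established laboratory's pair can be correct at the target yet differ by a dozen or more protein-altering mutations. Our PCR would miss them, and more growth curves would just reproduce their effects. So I need to do the following.

1. I will sequence the whole genomes of the three lysates we actually assayed, and keep further propagation to a minimum.
2. I will align all reads to one reference, confirm the deletion's boundaries, and look for substitutions, indels, large deletions and foreign DNA. I will note any repeats I cannot resolve.
3. For each variant, I will record its coding effect and its frequency, which is supporting reads divided by total reads at that site. Intermediate values would suggest a mixed lysate.
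4. I will compare the lists. The repaired phage should share essentially all of the mutant's near-fixed variants outside the repair. Shared variants cannot alone explain the yield gap, but unshared ones might.
5. If only the deletion separates them, I will attribute the gap to it, bearing in mind effects on overlapping or neighbouring genes. The original phage can also serve as the control if it matches.
6. Otherwise, I will rebuild the pair from one clone and resequence it, or test whether independent mutants yield poorly while several strains with the gene intact do not. A suspect variant that turns up in a normal strain is unlikely to be the sole cause.

Nobody can tell me how often dairy phage pairs are mismatched, and many stray mutations do nothing detectable, so a mismatch would weaken our explanation without refuting it. For now, my draft will give the measured difference and say that only the target was verified and other mutations have not been excluded.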